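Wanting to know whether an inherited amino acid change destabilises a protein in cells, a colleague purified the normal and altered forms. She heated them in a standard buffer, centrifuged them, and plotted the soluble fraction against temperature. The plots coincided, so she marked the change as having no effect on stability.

Her result applies only to dilute buffer. Cells are crowded with macromolecules, which encourage self-association and can expose an otherwise invisible defect. She should heat both forms in parallel, with and without 30% (w/v) Ficoll, normalising each to its own unheated sample. In each medium, she should calculate the altered form's midpoint minus the normal form's, with confidence intervals. A distinctly more negative value in Ficoll means buffer alone understated the damage. How often this happens is poorly known, so she needs all four curves to find out for her protein.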